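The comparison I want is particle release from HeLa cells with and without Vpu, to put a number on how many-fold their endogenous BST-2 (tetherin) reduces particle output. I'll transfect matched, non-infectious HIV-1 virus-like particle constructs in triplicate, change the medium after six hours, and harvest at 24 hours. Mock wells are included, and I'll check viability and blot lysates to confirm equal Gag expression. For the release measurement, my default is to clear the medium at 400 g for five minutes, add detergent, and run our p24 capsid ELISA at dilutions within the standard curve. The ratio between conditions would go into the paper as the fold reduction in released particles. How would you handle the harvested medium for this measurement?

I want a ratio of released particles, and the ELISA gives me a ratio of capsid antigen, so I need to know what carries that antigen into the well.

Gag is made, assembles and buds, and the particle either leaves or stays tethered. Matched constructs and the lysate blot cover production, bearing in mind that tethered particles can add to the cell-associated signal. The medium change removes the transfection mixture, mocks cover nonspecific signal, and dilution within the curve covers saturation.

Gag can also reach the medium as soluble protein, from leaky cells or broken particles, or on cell fragments. Good viability doesn't exclude this, because a few damaged cells can shed a lot relative to a strongly restricted particle yield. Mocks contain no Gag, so they can't reveal it.

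A 400 g spin removes cells but leaves soluble antigen and small debris. Once I add detergent, both are indistinguishable from particle p24. Would that matter if it were equal in both conditions? Suppose true particle output is 100 units with Vpu and 5 without, and each sample has 10 units of other p24. I would measure 110 over 15, about sevenfold, for a true twentyfold effect. Those numbers are only illustrative, but a modest background clearly hits the restricted sample hardest, and triplicates would just reproduce the bias. Labs differ on whether such background compresses the ratio much, but I don't know mine, and the fold value is the result I intend to publish.

Filtering would remove fragments carrying tethered particles, but soluble p24 would pass through. Pelleting through sucrose separates it from particles, and a similar fractional loss in both conditions should cancel in the ratio.

So I'll keep the 400 g spin, pass the medium through a low-binding 0.45 µm filter, and pellet equal volumes through 20% sucrose at about 100,000 g for 90 minutes at 4 °C. Only then will I add detergent, resuspend in equal volumes and run the ELISA. I'll report the ratio of pelletable p24 as the Vpu-reversible reduction in particle release.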